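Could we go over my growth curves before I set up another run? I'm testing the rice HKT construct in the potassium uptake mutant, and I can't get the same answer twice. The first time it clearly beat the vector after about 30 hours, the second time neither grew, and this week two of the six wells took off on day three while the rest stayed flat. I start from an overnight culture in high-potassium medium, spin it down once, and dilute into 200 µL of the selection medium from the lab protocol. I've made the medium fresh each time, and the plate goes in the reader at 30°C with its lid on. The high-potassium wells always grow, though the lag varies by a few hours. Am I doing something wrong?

Probably only in the preparation. My best bet is that one spin leaves variable potassium behind, which matters when rescue is marginal. I'd suspect these causes, in order:

- Carryover changes the selection. Just 2 µL of 100 mM KCl adds 1 mM to a well. Use log-phase cells, wash three times in water, starve for four hours without added potassium, and start at OD600 0.05.
- Your selection may be too harsh. Try 0.1, 0.3, 1, 3 and 10 mM KCl from one batch of potassium-free base. Keep pH and sodium fixed, since many rice HKTs carry sodium, which can help or poison growth.
- The two late wells may contain suppressors or contaminants. Check them under the microscope, restreak and retest. If they still grow on low potassium after losing the plasmid, it isn't HKT rescue.
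- Evaporation matters over three days. Fill the outer wells with water and use the inner ones.

Run that potassium series next with three fresh transformants each of HKT and vector, plus a TRK1 positive control. Real rescue should appear in all three at similar times, whereas suppressors appear sporadically. A few hours' variation in your high-potassium lag is normal.

If the curves stay erratic, spot tenfold dilutions on low-potassium agarose plates, where suppressors stand out as isolated colonies.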